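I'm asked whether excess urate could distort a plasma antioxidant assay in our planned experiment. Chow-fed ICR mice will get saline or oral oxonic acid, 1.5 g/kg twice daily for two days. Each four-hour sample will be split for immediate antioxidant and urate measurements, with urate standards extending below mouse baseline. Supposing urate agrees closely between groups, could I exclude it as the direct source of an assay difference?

Sensitivity is the usual worry, but our standards cover baseline concentrations.

I do notice an unchanged output being read after partial inhibition. Surviving activity can hold an output steady and disguise a large loss. That is probably why this regimen can leave urate near saline values despite inhibiting uricase. Other labs see rises with other schedules, so urate has to be checked, as we're doing.

That masking would mislead me if I were asking whether uricase was inhibited. But I'm asking what is in the tube, and both measurements come from the same sample. Neither hidden inhibition nor an earlier peak can make absent urate react in an assay. I need no inosine group or extra bleeds. If the concentrations agree closely, I'll rule out a direct urate contribution to the difference.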